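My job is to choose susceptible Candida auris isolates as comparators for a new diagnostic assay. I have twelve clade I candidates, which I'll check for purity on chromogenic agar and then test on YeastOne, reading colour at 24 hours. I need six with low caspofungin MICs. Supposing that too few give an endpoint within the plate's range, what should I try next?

A contaminating yeast would be most people's first thought, but the purity check should already have excluded one.

I need to ask what a missing endpoint would actually tell me. This test detects cells through their metabolism, and suppressing growth need not silence that. With any such readout, a signal at every dose may mean either that the treatment failed or that the restrained cells are still busy.

For me, that ambiguity would take the form of an unbroken pink caspofungin row. Wild-type C. auris can produce one despite being inhibited, and so can a real FKS1 mutant. If I rejected all such candidates, I might throw out perfectly good comparators. Repeating the colour reading on fresh plates would leave the two explanations unresolved.

My next move should therefore be on the same plate, at the same 24-hour reading. I'll examine the bottoms of the pink wells with a magnifying mirror and compare each with the drug-free control. The lowest concentration with about 50% less growth becomes the MIC, marked as a growth endpoint. Only if none qualifies will I call it off scale.

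Then I'll check anidulafungin and micafungin, keeping to colour for those. Either one above 0.25 mg/L makes the candidate a suspected mutant, to be held back for sequencing. Because the growth reading is off-label and these will be comparators, I'll confirm my final six by reference microdilution and FKS1 sequence.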